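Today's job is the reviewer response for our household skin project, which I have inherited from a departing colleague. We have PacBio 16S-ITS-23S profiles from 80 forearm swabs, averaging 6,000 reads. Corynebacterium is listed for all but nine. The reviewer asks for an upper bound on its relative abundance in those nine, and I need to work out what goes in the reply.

I can't get that bound from depth. With this assay, a genus at around ten percent can read as zero despite showing up on other swabs. That may not happen in every lab, so I should check our extracts.

I'll request short-read 16S with another primer pair, plus extraction blanks and known positives. Anything clearly exceeding the blanks becomes a false negative. Remaining negatives take that assay's validated limit, as a proportion of 16S copies. If the DNA is gone, I'll report non-detection and explain why no percentage is defensible.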